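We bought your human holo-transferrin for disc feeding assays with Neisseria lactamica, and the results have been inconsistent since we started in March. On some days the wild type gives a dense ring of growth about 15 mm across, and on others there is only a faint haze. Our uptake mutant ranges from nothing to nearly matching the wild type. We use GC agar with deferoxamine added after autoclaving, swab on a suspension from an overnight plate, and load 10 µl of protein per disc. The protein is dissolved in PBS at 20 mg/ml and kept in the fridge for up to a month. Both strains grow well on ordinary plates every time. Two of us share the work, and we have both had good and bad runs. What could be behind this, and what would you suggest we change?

Variable iron restriction is the likeliest cause: stored or available iron lets the mutant grow, while excessive restriction weakens the wild type. I would change these in order:

1. Standardize the inoculum. Starve cells in broth with deferoxamine for 2 to 3 hours (skip this if it only weakens growth), then spread 100 µl at an OD600 of about 0.05.
2. Add fresh deferoxamine to agar cooled to 50°C, pour fixed volumes, and use within a week. Omit ferric nitrate supplements, and compare 25, 50 and 100 µM for each agar lot. Choose a level comfortably above where a known receptor-null mutant stops growing, with the wild type still strong. Just clearing the background may leave iron available at the disc.
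3. Freeze single-use transferrin aliquots, since ageing or contaminated stocks can release iron. Your dose is ample.

To separate these, test fresh and old protein on both strains, starved and unstarved, including a buffer disc. Background growth implicates plates or cells. If mutant rings persist at higher deferoxamine, desalt the protein, restreak verified stocks, and send us the lot number.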